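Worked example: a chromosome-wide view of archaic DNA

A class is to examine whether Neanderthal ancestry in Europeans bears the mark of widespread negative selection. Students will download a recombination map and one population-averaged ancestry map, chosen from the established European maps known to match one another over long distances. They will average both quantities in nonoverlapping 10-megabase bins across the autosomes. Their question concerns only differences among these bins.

Most people would simply correlate the two columns of bin averages, and here that is correct. Widespread selection against Neanderthal DNA predicts a positive correlation, because recombination frees harmless variants from harmful neighbors. European maps show that relationship at broad scales.

The choice of map becomes a problem at tens to hundreds of kilobases. There, Neanderthal maps of Europeans made by different programs agree only weakly, and some correlate negatively with recombination at the finest scales. A question about such short distances requires comparing programs and probability thresholds at each scale before inferring selection.

Bins of 10 megabases lie above the several-megabase range beyond which these maps agree well. Whatever causes their fine-scale disagreement, exchanging this map for another in the set would leave much the same broad pattern. A second map is therefore unnecessary.

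Calculate mean ancestry and mean recombination per bin, correlate them, and obtain an error estimate by leaving out each chromosome in turn. Use the one downloaded map, and report the result as a statement about 10-megabase regions.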